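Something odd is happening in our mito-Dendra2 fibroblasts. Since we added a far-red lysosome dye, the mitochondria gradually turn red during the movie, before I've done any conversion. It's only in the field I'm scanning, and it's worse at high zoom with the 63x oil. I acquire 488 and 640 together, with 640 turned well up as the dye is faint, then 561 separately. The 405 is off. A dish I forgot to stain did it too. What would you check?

This is most likely primed conversion. Dendra2 can turn red without any 405 when blue light puts it into a short-lived intermediate state that then absorbs red or near-infrared light. Simultaneous 488 and strong 640 provide that combination, and zooming in concentrates the dose. Your unstained dish rules out the dye, assuming you used the same settings.

The other candidate is 488 alone, which converts Dendra2 less efficiently but noticeably at high intensity. To distinguish them, run your usual movie on three fresh, unstained fields, taking a 561 image before and after each:

1. Use 488 and 640 together to reproduce the effect.
2. Use the same powers in separate tracks, switching between frames. If the reddening largely disappears, it was primed conversion and you have your fix.
3. Use 488 with 640 off. If this reddens just as much as the first field, the blue light is responsible, so reduce its power and dwell time.

For the next experiment, I would acquire 640, then 561, then 488, switching by frame. The primed state lasts milliseconds, so line switching may not leave enough time for it to decay. Check that 640 is really off in the 488 track, since disabling its detector may leave the laser on. Focus using transmitted light, and record from a field you haven't already scanned, because conversion is irreversible.

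It would also help to bring the 640 power down. Open the pinhole to 1.5 to 2 Airy units, widen the far-red detection window, use your most sensitive detector and optimise dye loading. If lysosomes move too much between frames, scan a smaller strip faster at the same pixel size.

Should some conversion persist, lower the zoom, lengthen the interval or collect green only every few time points. Include an unconverted control movie at the final settings, since any background rise in red could otherwise look like mitochondrial fusion and spreading.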